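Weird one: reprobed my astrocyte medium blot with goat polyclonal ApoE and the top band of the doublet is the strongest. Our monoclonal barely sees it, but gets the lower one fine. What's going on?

Most likely the top band is O-glycosylated, sialylated ApoE, and your monoclonal binds it poorly. Astrocytes secrete heavily sialylated ApoE that runs just above the unmodified 34 kDa form. Check your clone, because WUE-4 under-reads sialylated ApoE even after denaturation, though other monoclonals may not. A glycan in or near one epitope may block a monoclonal, while a polyclonal has plenty of other sites to bind. The main glycosylation sites are the hinge around Thr194 and the C-terminus, but an epitope map alone won't settle it.

There are two other possibilities worth checking:

- The polyclonal may be seeing something from the medium, such as bovine ApoE if you use serum, or another cross-reacting protein. Run unconditioned medium alongside. If the band is there, wash the cells and collect serum-free.
- Reprobing may have distorted the pattern. Leftover monoclonal can block sites on the lower band, and the anti-goat secondary can add background. Fresh membranes and a secondary-only strip will settle that.

I'd test all of this on one gel. Treat about 20 µl of medium with a broad-specificity sialidase for 1 to 2 hours at 37°C, before adding SDS, and optionally a second aliquot with sialidase plus O-glycosidase. Run these beside a mock digest, enzyme alone, unconditioned medium and recombinant ApoE from E. coli as an unglycosylated marker. Load the set twice on a 10 or 12% gel, run it long, and probe one half with each antibody. Skip PNGase F, since human ApoE isn't N-glycosylated.

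If the top band collapses downward and the total monoclonal signal rises, you have your answer. If it shifts without a gain in signal, it is still a glycoform, but residual sugar may be blocking the epitope. If it doesn't move, confirm its identity with ApoE knockout or knockdown medium, or MS on the excised band.

Once both bands are confirmed, quantify them together with the polyclonal, provided digestion leaves its total signal unchanged, using donkey anti-goat and avoiding goat serum in the block. Otherwise, digest every sample before comparing amounts. Revisit any earlier monoclonal results too, because a change in sialylation could have looked like a change in secretion, and medium could have read low relative to lysate.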